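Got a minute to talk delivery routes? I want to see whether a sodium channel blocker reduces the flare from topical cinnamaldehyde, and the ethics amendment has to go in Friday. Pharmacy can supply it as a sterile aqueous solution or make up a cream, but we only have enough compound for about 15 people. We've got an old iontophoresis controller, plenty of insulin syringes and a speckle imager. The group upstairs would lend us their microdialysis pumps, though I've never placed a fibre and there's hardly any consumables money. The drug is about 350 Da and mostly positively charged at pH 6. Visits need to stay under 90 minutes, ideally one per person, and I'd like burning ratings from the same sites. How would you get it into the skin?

I'd use anodal iontophoresis of the aqueous solution. A small cation suits it, and it treats an even patch without a needle flare. Cream penetration is uncertain within 90 minutes, while microdialysis needs training, money and too much settling time.

1. Ask pharmacy for drug and matched vehicle near pH 6 with minimal salt, since other cations compete for current. Get the controller safety checked now.

2. After 15 minutes of acclimatisation, treat opposite forearms, randomised and blinded. Start around 0.1 to 0.2 mA/cm² for ten minutes, over an area wider than the challenge.

3. Allow 15 to 20 minutes for the current's own vasodilation to settle, then record a fresh baseline and check pinprick sensation.

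4. Apply cinnamaldehyde and image for 20 minutes, collecting burning ratings every minute. Stagger the arms so people can rate them separately.

Analyse the surrounding flare separately from the skin under the cinnamaldehyde, where vasodilation can survive nerve block.

Pilot in two or three people, leaving twelve for the study, and rehearse with adrenaline-free lidocaine as a positive control to save compound. Put intradermal injection in Friday's amendment as a fallback if delivery is poor or the redness persists. Use 50 to 100 µl against injected vehicle, with about 30 minutes for the needle flare to fade. An injected drug can add its own flare without itch or a wheal, masking inhibition. That varies with drug and setup, so first image both injections without cinnamaldehyde.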